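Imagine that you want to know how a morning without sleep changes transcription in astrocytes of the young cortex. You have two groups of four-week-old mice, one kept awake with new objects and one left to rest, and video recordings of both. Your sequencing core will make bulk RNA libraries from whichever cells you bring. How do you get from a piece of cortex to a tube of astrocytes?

Most people would digest with papain, remove debris and select with ACSA-2 beads, but that tube may be only three-fifths astrocytes. About a third can be O4-positive cells of the oligodendrocyte lineage, probably because some have the same surface antigen. If their share differs between your groups, you will read it as gene regulation by sleep. Would another column rescue you? It is unlikely to, because a cell wearing beads sticks again.

So you sort in two stages. First, block Fc receptors and give the cleaned suspension anti-O4 beads for a quarter of an hour in the cold. Wash, apply it to a column in the magnet, and catch everything that runs out, washes included. Second, label those escaping cells with ACSA-2 beads and select on fresh columns. Now you can hope for about 85% astrocytes, with something like 6% still O4-positive.

Please treat those as provisional numbers, since they have not been widely checked. Sort one suspension both ways, stain for the two markers and viability, and then monitor purity in rested and sleep-deprived animals alike.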